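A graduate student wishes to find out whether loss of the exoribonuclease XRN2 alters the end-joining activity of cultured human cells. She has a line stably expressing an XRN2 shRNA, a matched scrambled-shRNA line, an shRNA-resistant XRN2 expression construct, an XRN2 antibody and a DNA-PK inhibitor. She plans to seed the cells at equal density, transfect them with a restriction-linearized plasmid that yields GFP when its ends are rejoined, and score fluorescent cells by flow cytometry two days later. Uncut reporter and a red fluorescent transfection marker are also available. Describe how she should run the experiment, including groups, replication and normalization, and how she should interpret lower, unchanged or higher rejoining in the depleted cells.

The main thing to guard against is that XRN2 acts in transcription termination and RNA turnover, so its loss could change GFP output without changing repair. Slower growth or poorer transfection could do the same. These effects could be as large as a modest repair defect, but your uncut reporter and red marker largely correct for them. A plasmid also lacks normal chromosomal context. That limits how far you can generalize, but the cell's own machinery still has to join its ends, so the assay answers your question.

Use scrambled cells, XRN2-depleted cells and depleted cells carrying the resistant construct, with empty vector in the first two if available. Confirm depletion and rescue by blot at the time of the assay. Run each with vehicle or DNA-PK inhibitor, added about an hour before transfection and maintained. Give parallel wells linear or uncut reporter, each with the same amount of red marker. Use one completely digested, gel-purified batch of linear DNA, and include untransfected and single-colour controls. Run triplicate wells in at least three independent experiments, treating the experiment as the replicate.

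At 48 hours, gate live single cells and calculate the ratio of green to red cells, using a DNA dose that does not saturate it. Divide the linear ratio by the uncut ratio for the same condition, then compare with scrambled cells.

Lower rejoining that is restored by rescue means XRN2 supports end joining, directly or indirectly. If the gap narrows under the inhibitor while signal remains measurable, the DNA-PK-dependent pathway is implicated. Unchanged rejoining, with good depletion and a clear inhibitor response, means no detectable requirement at that level of knockdown. Higher rejoining that is reversed by rescue suggests XRN2 restrains joining, and an inhibitor-resistant increase would point towards alternative end joining. Any change that fails to rescue may be off-target.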